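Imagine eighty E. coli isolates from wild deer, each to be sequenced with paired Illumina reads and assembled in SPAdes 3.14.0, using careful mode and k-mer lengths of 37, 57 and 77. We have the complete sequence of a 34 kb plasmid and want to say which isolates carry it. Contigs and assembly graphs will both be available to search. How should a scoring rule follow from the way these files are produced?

Begin with the order of production. Cells yield DNA, DNA yields reads, reads yield a graph, and the graph yields contigs. Anything missing from the graph is therefore missing from the contigs, and two empty searches amount to one observation.

That observation would settle what is in the reads if assembly preserved everything. It does not. With these settings, roughly one E. coli plasmid in twenty-five is missing from both outputs, and SPAdes can drop a plasmid even when the reads suffice to reconstruct it. It follows that a hit stands, while a miss is unresolved and must be pursued one stage earlier, in the reads.

So, for each deer isolate without a hit, remove adapters, quality-trim at Phred 20 and give the paired reads to plasmidSPAdes with default settings. Expect it to retrieve about half of the missing plasmids. It overlooks others, so its findings are added to the original hits.

We next need a definition of retrieval. The output consists of bins, each a group of contigs predicted to form one plasmid. Align each to the target with QUAST, and call the aligned length A, the plasmid length L and the bin length B. Completeness is measured by recall, A/L. Since bins often contain chromosome, we also need precision, A/B. Their harmonic mean simplifies to

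F1 = 2A / (L + B).

A bin scoring at least 0.95 is a correct reconstruction.

As recovery is only partial, failure cannot establish absence, and the remaining isolates need their reads mapped directly to the target. The reads are also as far back as computation reaches, since a plasmid lost during culture or extraction leaves nothing to analyse.

The rule is therefore to score hits from either assembly as present, nearly complete read coverage including plasmid-specific regions as likely present, and no coverage of those regions with good chromosomal depth as "not detected in the reads".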